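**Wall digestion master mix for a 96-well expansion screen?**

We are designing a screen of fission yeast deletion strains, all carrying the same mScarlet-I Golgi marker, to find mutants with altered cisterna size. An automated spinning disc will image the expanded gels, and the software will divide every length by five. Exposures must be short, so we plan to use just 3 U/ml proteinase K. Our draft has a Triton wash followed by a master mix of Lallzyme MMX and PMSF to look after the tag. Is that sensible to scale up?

**Best answer**

The usual way to protect a tag from a crude enzyme is to add PMSF, but here that ruins expansion. With so little proteinase K, PMSF in the Lallzyme step gives a jumble of unexpanded, deformed and two- to threefold expanded cells. Your software would divide them all by five and report falsely small cisternae.

Make the master mix without inhibitor, and gain brightness by dropping the initial Triton wash. Run Lallzyme for two hours at 30°C, at a dose established for your lot. Treat the gels for 30 minutes at 37°C with 3 U/ml proteinase K, as measured on casein, keeping 0.2% Triton in that buffer. When this works, include 0.05% fresh glutathione during gelation for a modest, if inconsistent, extra gain.

Before filling plates, divide one fixed batch of the parent strain between your old and revised wall treatments, each at 3 U/ml and a higher dose. Measure expansion and your marker's retention, and repeat for any new enzyme lot. Then run the screen without PMSF, using the brightest condition that expands uniformly.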